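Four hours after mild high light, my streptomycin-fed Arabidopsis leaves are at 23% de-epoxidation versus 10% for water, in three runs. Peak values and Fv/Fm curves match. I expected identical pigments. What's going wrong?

Probably nothing is going wrong. Streptomycin can slow the conversion of zeaxanthin back to violaxanthin even after mild light stress, and three runs with matching peaks fit that well. Fv/Fm reports PSII efficiency, so it needn't track the pigments, and the matching curves argue against extra photoinhibition as the cause.

Zeaxanthin epoxidase (ZEP) is nuclear encoded, but that doesn't protect its activity. The effect appears indirect: ZEP may be turned down when PSII repair is blocked, though that link is unproven. Less likely are loss of ZEP protein, mainly a concern after severe stress, or a persistently acidic lumen keeping de-epoxidation going.

Next, compare water, streptomycin at your dose and a third of it, about 1 mM lincomycin, and sodium sulfate matched to the streptomycin salt. Sample before light, at the peak, and after 1, 2 and 4 hours, including leaves kept in dim light throughout. Let them recover at 10 to 20 µmol photons/m²/s, since ZEP needs light for full activity. If only streptomycin slows recovery while both block repair, it's a drug-specific effect. If lincomycin does too, suspect a consequence of blocked translation.

To narrow it down, blot total leaf extracts for ZEP, since unchanged protein would point to reduced activity. Also give both treatments dithiothreitol after the exposure, where a persisting gap argues against continued de-epoxidation.

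If you only need to block PSII repair, switch to lincomycin only if it passes that comparison, as it may slow epoxidation too. Meanwhile, keep measuring pigments alongside Fv/Fm, and avoid attributing the retained zeaxanthin to photodamage.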